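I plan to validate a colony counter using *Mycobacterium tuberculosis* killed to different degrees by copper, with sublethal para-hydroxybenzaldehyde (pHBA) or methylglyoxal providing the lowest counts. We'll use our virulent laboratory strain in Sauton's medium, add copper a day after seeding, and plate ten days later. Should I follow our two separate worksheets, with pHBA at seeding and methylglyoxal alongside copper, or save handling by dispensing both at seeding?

Merging the worksheets would put two different compounds on one clock. Whenever unlike things share a setting, whichever it suits less will underperform. Fly strains in sealed wells show this: weekly plate changes suit one strain while others die early, probably because of condensation.

Your shared setting would be the day's head start. It suits pHBA, but your methylglyoxal samples, meant to give low counts, would probably give more colonies than copper alone, and you might blame the counter.

Timing can reverse an aldehyde's effect on copper killing, for reasons that aren't established. Methylglyoxal sensitizes when added with copper but protects when added beforehand, whereas pHBA sensitizes when added ahead and appears protective when added simultaneously. So keep both worksheets. Give 1.2 mM pHBA 24 hours early, and freshly diluted methylglyoxal with the copper. Use several copper doses around 30 µM, with untreated, copper-only and aldehyde-only controls for each schedule.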